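A total exaggerates one ingredient whenever others are counted under its name. Two things I've been reading show this.

Prussian Blue nanoparticles fade as they decompose, but they also lose absorbance within seconds of moving from water into neutral buffer, through a reversible pH effect. Calling the whole drop decomposition overstates the damage.

Likewise, DNA extracted from freshly harvested oocysts, the egg-like stage of the parasite Eimeria, can be plentiful yet contain hardly any parasite sequence, probably because host and bacterial DNA survives cleaning. In both cases, the wanted part needs its own measurement.

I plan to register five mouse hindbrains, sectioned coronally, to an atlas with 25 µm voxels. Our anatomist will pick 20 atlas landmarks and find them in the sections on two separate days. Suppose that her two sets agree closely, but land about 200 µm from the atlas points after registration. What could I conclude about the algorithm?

Those 200 µm would be my total fading, or my tube of DNA. Misregistration is the part I want, and her misplacements are the pH step or the foreign DNA. Agreement between days wouldn't exclude them, since she could pick the same wrong section twice. Expert error can be severalfold larger than algorithm error, so I might condemn a program that works well.

To learn our own proportions, I'll reslice the atlas obliquely, alter its contrast, and add recorded shifts, rotations and warps. She will mark this stack blind, and the algorithm will register it unchanged. I'll report annotator, algorithm and combined errors beside the real distances, without subtracting. If hers alone approaches 200 µm, I'll conclude that our evaluation probably cannot resolve smaller registration errors.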